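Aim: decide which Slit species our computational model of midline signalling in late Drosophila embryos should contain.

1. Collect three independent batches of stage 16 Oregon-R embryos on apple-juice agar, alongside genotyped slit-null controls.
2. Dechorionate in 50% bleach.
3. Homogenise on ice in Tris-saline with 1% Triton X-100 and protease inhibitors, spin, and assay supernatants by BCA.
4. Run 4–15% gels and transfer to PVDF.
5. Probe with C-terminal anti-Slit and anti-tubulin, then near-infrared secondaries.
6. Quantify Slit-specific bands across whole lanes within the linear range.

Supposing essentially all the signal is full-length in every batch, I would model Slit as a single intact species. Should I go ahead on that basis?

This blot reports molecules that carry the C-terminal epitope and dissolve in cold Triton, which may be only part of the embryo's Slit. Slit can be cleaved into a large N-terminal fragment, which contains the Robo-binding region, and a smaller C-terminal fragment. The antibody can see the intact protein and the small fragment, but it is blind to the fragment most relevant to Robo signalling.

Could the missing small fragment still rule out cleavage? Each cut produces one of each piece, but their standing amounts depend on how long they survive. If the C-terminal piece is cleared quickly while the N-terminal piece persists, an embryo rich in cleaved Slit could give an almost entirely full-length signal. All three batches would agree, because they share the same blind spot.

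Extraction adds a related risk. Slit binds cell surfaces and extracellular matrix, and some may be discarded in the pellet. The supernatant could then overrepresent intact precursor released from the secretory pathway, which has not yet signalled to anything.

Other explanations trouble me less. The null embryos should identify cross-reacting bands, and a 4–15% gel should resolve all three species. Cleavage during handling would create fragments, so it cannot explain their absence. Quantifying whole lanes also means I need not assume where the small fragment runs. But would any planned control tell me that it had never reached the lane? BCA and tubulin report soluble protein, and the nulls report specificity. All would look normal if the C-terminal piece stayed with the matrix in the pellet. Such retention is only a possibility, and recovery may differ between labs, so it has to be checked with this buffer and these embryos.

I would not yet model Slit as a single intact species. I would first probe with an N-terminal antibody validated against the nulls, and run a hot SDS extract of the pellet beside the supernatant in matched embryo equivalents. An N-terminal fragment indicates cleavage even if its partner stays missing. One species becomes a reasonable simplification only if both antibodies show mainly intact Slit in both fractions.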